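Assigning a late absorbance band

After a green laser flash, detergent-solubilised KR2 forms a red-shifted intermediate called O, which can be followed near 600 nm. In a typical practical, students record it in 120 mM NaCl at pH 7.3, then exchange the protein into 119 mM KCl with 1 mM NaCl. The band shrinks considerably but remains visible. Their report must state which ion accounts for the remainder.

Leftover sodium is the tempting answer, but at neutral pH, 1 mM sodium alone gives barely any O. Potassium is a weak substrate and, at this concentration, the likelier source. Repeat the measurement with non-transported N-methyl-D-glucamine replacing potassium, keeping sodium, pH and ionic strength unchanged. Credit potassium with whatever signal exceeds this baseline. A flat baseline does not establish proton pumping, since O amplitude can vary independently of transport. Because published results are mixed, confirm the assignment in your own sample with a potassium titration at 1 mM sodium.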